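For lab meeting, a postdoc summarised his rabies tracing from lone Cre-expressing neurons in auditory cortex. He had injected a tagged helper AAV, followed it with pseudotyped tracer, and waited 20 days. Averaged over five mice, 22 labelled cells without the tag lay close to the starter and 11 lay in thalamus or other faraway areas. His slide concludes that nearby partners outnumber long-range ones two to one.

Repeat the injections in several mice lacking Cre, with identical viruses, doses and sampling and the same 20-day wait. Leaked TVA lets tracer directly into untagged cells near the injection, and these impostors could account for much of the 22. Distant regions should stay empty, which the controls will check. Subtract from the local count alone, giving (22 − mean control count)/11. Then redo each brain's ratio, subtracting the highest control count. The slide should claim a local majority only if it survives that test. Meanwhile, two to one is an upper estimate.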